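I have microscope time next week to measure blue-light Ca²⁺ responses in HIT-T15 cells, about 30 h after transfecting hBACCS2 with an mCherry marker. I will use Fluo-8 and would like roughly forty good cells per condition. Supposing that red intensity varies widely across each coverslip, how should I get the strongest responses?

Most people would take the forty reddest cells, but here that selects weaker responders. In HIT-T15, responses to hBACCS2 alone decrease with increasing expression, and heavily expressing cells are limited by the Orai available for the actuator to open.

Give them the matching human channel on the same transcript, and many cells will respond at low and high expression alike. For next week, transfect hBACCS2-IRES-ORAI1-IRES-mCherry, record across the whole red range with nonresponders included, and set your expression window from ΔF/F at 100 s.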